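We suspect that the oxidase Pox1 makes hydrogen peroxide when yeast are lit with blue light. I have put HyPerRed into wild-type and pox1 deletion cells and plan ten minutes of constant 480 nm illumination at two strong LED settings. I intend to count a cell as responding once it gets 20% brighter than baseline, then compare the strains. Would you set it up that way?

Your threshold could miss every responder. Bleaching by the LED can outweigh oxidation, leaving fluorescence flat for around two minutes and then falling, faster at the higher setting, while peroxide accumulates. Verify that timing yourself, since support for it is thin.

Instead, record peroxide-insensitive C199S in both backgrounds under identical conditions. Express each cell relative to its baseline, and divide sensor values by the corresponding control average for each setting and frame. Responding cells decline less than C199S, giving ratios above 1. If Pox1 supplies the peroxide, the deletion's ratio should stay closer to 1.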